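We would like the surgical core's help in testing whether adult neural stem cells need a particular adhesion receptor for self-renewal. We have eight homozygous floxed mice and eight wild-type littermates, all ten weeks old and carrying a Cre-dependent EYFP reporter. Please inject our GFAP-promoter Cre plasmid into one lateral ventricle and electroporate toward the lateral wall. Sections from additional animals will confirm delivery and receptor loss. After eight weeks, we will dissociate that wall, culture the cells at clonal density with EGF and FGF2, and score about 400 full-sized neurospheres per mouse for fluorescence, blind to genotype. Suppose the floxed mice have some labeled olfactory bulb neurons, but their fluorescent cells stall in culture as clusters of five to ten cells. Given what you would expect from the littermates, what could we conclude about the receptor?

The stalled clusters can only implicate the receptor if fluorescent cells that still have it go on to make full spheres. Both groups receive Cre and the electric pulses, so toxicity is matched, and your sections will check receptor loss. Dilution of the plasmid is harmless because recombination is permanent. What is less certain is which cells will carry the label in the wall eight weeks later.

Electroporation reaches a limited patch of cells touching the ventricle. These include GFAP-expressing stem cells, many of them quiescent, and probably ependymal cells in which the promoter has some activity. Labeled stem cells that activate produce progenitors, whose offspring migrate to the olfactory bulb, and many of those stem cells are used up in the process. Your labeled neurons show that this lineage ran at some point, perhaps before the receptor protein had decayed. They do not show that active, labeled stem cells remain.

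The fluorescent cells left for you to dissect may therefore be mostly quiescent or differentiated. Yet EGF and FGF2 grow spheres mainly from activated stem cells and transit-amplifying progenitors, which the much larger unlabeled population will supply in abundance. I would expect few fluorescent spheres from the littermates, possibly none, and their labeled cells might also stop after two or three divisions.

Scoring 400 full-sized spheres would hide that. If one in a thousand were fluorescent, all eight littermates together would yield about three, which is hardly distinguishable from zero in the mutants. Their stalled clusters would never enter the count, so ordinary behavior could look like a mutant phenotype. Blinding cannot repair this, although the true labeling frequency could be higher than I fear.

From the result you describe, you could not conclude that the receptor is needed for self-renewal. Before we inject these sixteen mice, let us take a few wild-type reporter animals through the full eight weeks and measure what fraction of plated fluorescent cells form spheres that can be passaged. We should proceed only if that fraction leaves room to detect a loss.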